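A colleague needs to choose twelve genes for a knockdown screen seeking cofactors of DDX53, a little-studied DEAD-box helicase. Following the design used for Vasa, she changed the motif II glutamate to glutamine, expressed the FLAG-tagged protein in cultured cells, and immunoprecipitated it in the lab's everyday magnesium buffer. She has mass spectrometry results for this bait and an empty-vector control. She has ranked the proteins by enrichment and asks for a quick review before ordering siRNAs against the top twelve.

The whole ranking comes from an E→Q mutant that was never compared with wild type. That substitution traps Vasa complexes, but in another helicase it can weaken partner binding even while the protein clamps RNA. Real cofactors could therefore be missing, and the screen cannot find genes it never includes.

Before ordering, she should repeat the capture with full-length wild-type DDX53. Replacing magnesium with 1 mM EDTA in the lysis and wash buffers, with no added ATP, may stall complexes that formed normally, since hydrolysis needs magnesium. Support for this is limited, and it is unsuitable for metal-dependent complexes.

She should therefore also pilot 5 mM magnesium acetate, both alone and with ATP or AMP-PNP, comparing bait-specific bands on a silver-stained gel. Nucleotide recruits some partners and displaces others, so samples with and without it should go for mass spectrometry. The mutant deserves a place only if it beats wild type in the same pilot.

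She can then draw her twelve genes from both lists, favoring those confirmed by reciprocal immunoprecipitation of endogenous proteins.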